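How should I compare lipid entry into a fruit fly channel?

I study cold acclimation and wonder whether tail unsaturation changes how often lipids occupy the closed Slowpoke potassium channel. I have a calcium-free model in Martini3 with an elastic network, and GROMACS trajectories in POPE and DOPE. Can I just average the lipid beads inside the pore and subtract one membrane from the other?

That subtraction may describe only a wet pore. Slowpoke is a BK channel, and calcium-free BK tends to lose its cavity water atomistically while an elastic-network Martini3 model can keep it. Removing that water can admit far more lipid and wipe out an apparent membrane preference. The evidence is too narrow to assume this for flies, so look at your water counts and test both states.

Make wet and dry builds for POPE and DOPE. In the dry ones, strip the cavity water and give water beads a spherical flat-bottomed restraint with a negative radius, with all their reference positions at the cavity centre. This produces V = ½k(R − r)² at distances r below R, and zero beyond. Try R = 1.1 nm, then adjust R and k until drying is confined to the cavity.

Use backbone restraints of roughly 1 kJ/mol/nm² everywhere and watch for drift. Run tens of microseconds per condition over independent replicas, counting heads and tails separately.

Now do your subtraction twice, once per state, and publish both. Neither tells you how often the pore dries naturally.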